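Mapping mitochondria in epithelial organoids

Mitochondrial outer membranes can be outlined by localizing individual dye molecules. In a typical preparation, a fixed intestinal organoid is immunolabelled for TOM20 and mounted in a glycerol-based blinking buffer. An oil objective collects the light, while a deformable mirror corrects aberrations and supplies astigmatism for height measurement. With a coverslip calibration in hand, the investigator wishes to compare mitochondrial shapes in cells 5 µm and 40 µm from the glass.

A fair comparison requires the same axial response at both depths, and this calls for different mirror settings. Correction leaves higher-order spherical aberration, which accumulates with depth and reduces spot elongation. Under constant astigmatism, deep mitochondria appear flatter than shallow ones. Recalibrating corrects their scale but leaves them less precisely localized.

The remedy is to raise the astigmatism with depth according to a calculated table. Model the point spread function with the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], where d is depth, ns and ni are the sample and oil indices, and ρ is normalized pupil radius, with NAρ below ns. Refocus the model and remove only those modes the mirror corrects. Vary the astigmatism until the fitted width difference, plotted against z, follows the coverslip curve. Repeat for each depth.

During imaging, correct first and then add the listed amplitude. Amplitudes depend on the optics and buffer, so verify yours with known stage steps, allowing for focal shift, before attributing any difference in shape to biology.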